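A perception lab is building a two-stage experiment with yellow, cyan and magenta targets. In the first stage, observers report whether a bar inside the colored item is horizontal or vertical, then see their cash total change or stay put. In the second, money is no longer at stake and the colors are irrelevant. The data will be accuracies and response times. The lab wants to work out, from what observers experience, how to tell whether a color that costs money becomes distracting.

Charge for correct responses to the loss color on most trials, and let errors and timeouts pay zero throughout. The design follows from three things that can produce capture.

The first is reinforcement. An observer either gets a target right or does not, so the value of finding it is I = E(payoff | correct) − E(payoff | missed). Deducting 10¢ for a hit and 25¢ for a miss gives I = +15¢, making the supposed loss color worth finding. With misses at zero, an 80% chance of −10¢ and a 20% chance of +10¢ gives I = −6¢. Reversed odds give +6¢ for gain, and no payment gives zero for neutral.

Use a $10 opening balance, 600 trials, an 800 ms deadline and counterbalanced colors. Reveal only that money can be gained or lost. Although missing loss targets now pays best, observers go on answering most of them. Pilot the deadline, examining each color's accuracy and timeouts by block.

The second is selection history. Lower accuracy means fewer selections, which alone could weaken capture. Tally correct responses and always display the color with the lowest tally, resolving ties by chance. This takes roughly a fifth more loss trials than gain trials, and winnings approximately cancel.

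Since any former target can distract, the trained neutral color is the baseline. Test with a shape target and gain, loss, neutral or no trained distractor. Verify gain capture, compare gain directly with loss, and evaluate loss against neutral by Bayes factor. Effects are small, so regard 45 observers as marginal.

The third is strategy. Spotting a color in order to withhold a response still involves attending to it. Ask why money was won or lost, classify any reference to color as awareness, and test awareness by distractor condition. If loss capture and the interaction are both absent, withholding is less plausible but remains possible.

That relative reward explains capture under miss penalties is still an inference, which you could check by randomizing observers between schedules. This test cannot settle suppression, and its conclusions cover small monetary losses only, since colors paired with shock can capture attention.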